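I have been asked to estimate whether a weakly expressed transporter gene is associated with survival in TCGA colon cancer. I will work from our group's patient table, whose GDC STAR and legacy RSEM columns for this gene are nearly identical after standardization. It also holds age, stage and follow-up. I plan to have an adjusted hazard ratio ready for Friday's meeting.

Does it matter which column I use? It would if the pipelines ranked patients differently, as they do for LHFPL5 in lung adenocarcinoma and clear cell kidney cancer. Then I would need to report matching models on both.

Here, separate processing gives practically the same standardized predictor, so a second fit would add almost nothing. I will choose STAR before opening the outcomes and fit one Cox model adjusted for age and stage. I will present its hazard ratio per standard deviation and 95% interval, with one sentence noting that RSEM gives nearly identical standardized values.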